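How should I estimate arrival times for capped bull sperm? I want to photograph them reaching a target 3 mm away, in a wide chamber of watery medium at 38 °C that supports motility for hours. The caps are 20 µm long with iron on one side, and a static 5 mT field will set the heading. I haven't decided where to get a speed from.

Best answer: Exhaustion shouldn't matter on a trip of minutes in a medium good for hours.

Think instead about the fact that you steer by gripping one end of the engine. Anything that swims by bending can bend differently when gripped, so a direction control may also be a speed control.

Your field grips the head through the cap, and in this system the change happens to be a gain. An unsteered speed can be about 40% too low, which would have you taking the picture after the cells had passed.

Expect roughly 1.6 times the field-free speed with no faster beating, probably because reduced head yaw reshapes the tail's wave. The evidence is thin, so calibrate your own caps. Film them with and without 5 mT, for three seconds at around 500 frames per second, and smooth over 0.1 seconds. Guided tracks can be helical, so set the camera delay by dividing 3 mm by the field-on rate of progress towards the target.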